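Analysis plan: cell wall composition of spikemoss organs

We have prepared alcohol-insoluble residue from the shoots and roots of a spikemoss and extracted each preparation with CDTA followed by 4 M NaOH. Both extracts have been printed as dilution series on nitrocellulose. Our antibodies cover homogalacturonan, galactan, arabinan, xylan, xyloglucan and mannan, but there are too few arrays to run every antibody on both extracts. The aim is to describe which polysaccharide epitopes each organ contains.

The NaOH arrays will have first claim on all pectin antibodies: JIM5, LM19, LM5 and LM6. Spikemoss walls release their pectin epitopes mainly in alkali, so the customary pairing of pectin probes with CDTA could make them appear absent. JIM5 stays in this set because, despite its preference for partly methyl-esterified homogalacturonan, it can still bind after 4 M NaOH. LM19 will reveal unesterified homogalacturonan that it misses.

We will save arrays by probing xylan, xyloglucan and mannan in NaOH alone, where nearly all their spikemoss signal occurs. Remaining arrays will go to pectin in CDTA, since the pattern is well supported in only one species.

For antibodies run on both extracts, we will report NaOH signal / (CDTA signal + NaOH signal), using unsaturated spots representing equal starting wall mass. This share will not be interpreted as a mass fraction or as native esterification.

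Unexpected signals must decline with increasing doses of a polymer-specific enzyme relative to buffer controls. Any claim that pectin is scarce will require sugar analysis of the starting walls, both extracts and the residue.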